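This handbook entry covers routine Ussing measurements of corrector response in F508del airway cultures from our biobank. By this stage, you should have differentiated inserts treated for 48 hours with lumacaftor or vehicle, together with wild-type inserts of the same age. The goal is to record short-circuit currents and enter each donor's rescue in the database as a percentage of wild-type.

1. Use 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both half-chambers, in place of 4.9 mM KCl, at pH 7.4. Phosphate-free saline can hide over half the rescued current.
2. Make any chloride gradient with sodium gluconate, because phosphate only helps when apical sodium is present.
3. Enter 100 × I(corrected)/I(wild-type) from CFTRinh-172-sensitive currents, alongside vehicle. This ratio cannot compensate for missing phosphate, because wild-type current does not fall with it.
4. Compare matched inserts with and without phosphate when establishing the assay, since published support remains slim.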